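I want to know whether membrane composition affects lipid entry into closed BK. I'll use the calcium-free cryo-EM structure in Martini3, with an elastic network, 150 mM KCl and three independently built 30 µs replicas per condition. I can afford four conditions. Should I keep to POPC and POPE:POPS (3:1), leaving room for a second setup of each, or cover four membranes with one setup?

Slow lipid sampling is the usual concern, but independent replicas of that length are a reasonable provision for it. I'd look harder at holding a structure near its starting shape while measuring something that depends on where it would settle. A restrained model can linger in one state, and every comparison then inherits that state's preferences.

In atomistic simulations, calcium-free BK usually narrows, loses its cavity water and admits lipid tails. In Martini3 it can stay wet, possibly because the network prevents the rearrangement. That wet pore admits little lipid, and less from POPE:POPS than from POPC. With water excluded, occupancy rises sharply and the gap can all but vanish, though the evidence is thin. Four membranes could therefore give you a ranking that doesn't apply to the closed channel.

Keep to two membranes, and run each wet and dry, because hydration can decide both how much lipid enters and whether composition matters. For the dry pair, remove the cavity water and keep it out with a repulsive sphere acting only on water beads. Start at a radius of 1.1 nm and tune it until only the cavity stays dry. The sphere won't follow the protein, so restrain the backbone at about 1 kJ/mol/nm² in all four conditions. Count pore water, headgroups and tails, and report the membrane difference separately for each hydration state.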